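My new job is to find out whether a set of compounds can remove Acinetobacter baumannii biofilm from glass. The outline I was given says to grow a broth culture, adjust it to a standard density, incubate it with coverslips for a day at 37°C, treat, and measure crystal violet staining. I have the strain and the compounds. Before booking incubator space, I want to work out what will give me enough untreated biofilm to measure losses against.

The outline leaves out how to grow that first culture. By habit I would shake it and trust dilution to reset the cells. However, their history carries over, and static starters yield much more biofilm at 24 hours from the same OD. Mine will therefore stand still at 37°C for about a day. Then I will mix it and promptly dilute to OD600 0.05, with no shaken subculture between. I cannot predict my strain's gain, so I will check it against equally old shaken starters, using three independent cultures each.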